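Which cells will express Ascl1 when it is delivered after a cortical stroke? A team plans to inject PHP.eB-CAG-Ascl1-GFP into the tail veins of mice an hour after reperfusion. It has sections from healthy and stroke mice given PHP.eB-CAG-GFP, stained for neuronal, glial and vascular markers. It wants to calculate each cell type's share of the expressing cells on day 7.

A cell is counted only if it is present, receives vector and expresses it detectably. For cell type i, let N be the cells present per unit volume, d the fraction receiving vector, and e the fraction of those with visible signal. Labeled density is Lᵢ = Nᵢ × dᵢ × eᵢ, and that type's share is Lᵢ ÷ ΣL.

Capsid and promoter do not fix these terms. Injury and cargo can affect survival, expression and the endothelium through which PHP.eB enters. Reporter shares therefore transfer only if the cargo scales every type's product equally. With NeuroD1, endothelial shares can differ from the reporter's by tens of times. That evidence is narrow, and Ascl1 needs its own measurement.

It follows that the team must inject Ascl1-GFP into stroke mice exactly as planned for treatment, keeping both reporter groups for comparison. Co-stain GFP, Ascl1 and cell markers around days 3 and 7 and at endpoint, with lineage tracing in case identities change. Report L and shares by region. Counts reveal only the product, so check apparently negative populations for vector genomes and cargo RNA.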